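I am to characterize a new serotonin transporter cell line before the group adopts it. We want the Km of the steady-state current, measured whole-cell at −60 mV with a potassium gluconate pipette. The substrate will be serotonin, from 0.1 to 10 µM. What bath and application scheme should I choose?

Repeatedly dosing a cell with an amine raises the possibility of buildup inside. That requires a neutral form that readily crosses lipid. Lipophilic amines can enter this way, depress the current, and then leak back to prolong it. Reports are mixed, so with those I would check, recording at pH 5.5 and switching into blocker to see whether any lag behind serotonin vanished.

But my only substrate is serotonin itself, which is too polar for much passive entry during brief pulses at these concentrations. I'll use ordinary pH 7.4 saline, with 5-second applications and plain washes. Then I'll normalize to 10 µM and fit I = Imax·C/(Km + C), expecting a Km near 0.7 µM.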